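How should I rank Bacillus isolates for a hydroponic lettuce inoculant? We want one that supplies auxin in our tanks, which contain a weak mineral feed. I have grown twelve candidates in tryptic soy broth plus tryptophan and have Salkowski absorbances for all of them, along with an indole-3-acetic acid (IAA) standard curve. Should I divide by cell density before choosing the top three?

Dividing by density would still rank them in soy broth, and you need to know what they do in the feed. Among Trichoderma fungi, a good producer in rich broth can fall below detection in weak plant medium despite ample tryptophan. I can't say how often Bacillus does this, so check each isolate, including close relatives. Your absorbances also count indoles other than IAA.

**Compare the media first, as this matters most.** Grow every isolate in both broth and feed. If the feed needs a little carbon to support growth, record that departure from tank conditions. At 48 hours, move the cells into fresh portions containing either no added tryptophan or 10 mM, and incubate for another two days. Include cell-free medium, both plain and spiked with IAA, to reveal background and extraction losses.

**Separate the products.** Adjust 30 mL of filtered culture to pH 3, shake it with 15 mL of ethyl acetate away from light, evaporate the solvent layer and take up the residue in 50 µL. Spot 5 µL next to indole standards on silica. Develop in 40:20:5:1 hexane, ethyl acetate, isopropanol and acetic acid, spray with 1:3 van Urk and Salkowski reagents, and bake at 90°C for seven minutes.

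**Read the spots strictly.** Because other compounds can run with IAA, a candidate must match its colour as well as its height, and must get stronger with tryptophan.

**Confirm activity.** Give Arabidopsis DR5::GUS seedlings each extract for 24 hours, then score stained leaves and roots against solvent and pure IAA. Use extracts, since live microbes can alter this reporter in other ways.

Shortlist the isolates that pass in feed. These tests are qualitative, so ranking them requires mass spectrometry. A broth-only producer might still make traces, respond to living roots or help by another route, so try candidates on lettuce before discarding them.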